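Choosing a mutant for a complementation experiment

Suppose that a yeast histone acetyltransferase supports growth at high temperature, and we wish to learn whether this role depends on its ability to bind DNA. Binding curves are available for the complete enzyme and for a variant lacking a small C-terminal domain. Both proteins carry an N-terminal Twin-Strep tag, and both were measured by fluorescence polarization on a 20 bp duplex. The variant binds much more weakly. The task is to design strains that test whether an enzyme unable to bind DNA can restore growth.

The growth experiment is interpretable only if the variant really is defective in binding, and these curves do not establish that. Proteins often touch DNA through several surfaces. A tag that obstructs a minor one may leave the complete enzyme unaffected while disabling a variant that has no other. Expressed without that tag, the supposed nonbinder could bind well and restore growth, wrongly suggesting that DNA binding is dispensable. Qualify the mutant first.

1. Predict DNA-binding residues along the entire protein, termini included, and place tags away from them.
2. Prepare both proteins with cleavable tags. Cleave, then remove the tag, protease and uncut material. This is the most important step. Where it is impractical, prepare both proteins with the tag at each end in turn.
3. Titrate each preparation, in replicate, against about 1 nM labelled duplexes of 20, 40 and 60 bp, holding buffer and GC content constant. A short duplex may lack room for multiple contacts, so length can change which protein binds better.
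4. Calculate R = KD(variant)/KD(complete) for every condition, where KD is the dissociation constant. At each length, divide tagged R by untagged R. A departure from one beyond replicate error shows that the tag changes the deletion's effect, and the untagged value takes precedence.
5. Compare oligomeric states, because a growth defect could also reflect lost dimerization.
6. Build strains expressing untagged proteins, detected by antibody, or test both proteins as N-terminal and C-terminal fusions. Equal abundance and correct localization do not exclude interference.

Treat the variant as a nonbinder only if binding is lost whatever the tag or duplex length. If binding merely weakens, the domain contributes, and rescue cannot show that binding is unnecessary. Evidence for this artefact is narrow and its frequency is unknown, but step 4 tests for it in the enzyme at hand.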